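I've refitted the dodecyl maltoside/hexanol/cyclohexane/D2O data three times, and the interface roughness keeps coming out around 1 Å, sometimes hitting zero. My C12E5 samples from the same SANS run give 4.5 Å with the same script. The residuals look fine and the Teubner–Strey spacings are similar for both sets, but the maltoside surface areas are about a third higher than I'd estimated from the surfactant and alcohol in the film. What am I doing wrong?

Probably nothing in the fitting itself. My best bet is that a single smeared step can't describe the maltoside film. Bulky hydrated sugar headgroups probably form a third contrast level, whose extra high-q scattering offsets the damping. That lowers σ and raises the area, even with good residuals. With exp(−q²σ²) damping, 1 Å changes the intensity by only 6% at 0.25 Å⁻¹, whereas 4.5 Å removes about 70%. I wouldn't read 1 Å as a sharp interface.

Rule out these too:

- Leftover background or molecular scattering props up the tail and drives σ to zero. Constrain the background B using the highest q available and a cyclohexane/hexanol blank, since a floating value can hide excess signal. Then lower the upper fit limit stepwise, as a test only. If σ drifts, the tail is responsible.
- The contrast may be wrong for this film. Maltoside has seven exchangeable OH hydrogens and hexanol has one, so the headgroups look more like D2O than their formula suggests. Include exchange, count the tails with the oil, and check that your script isn't averaging the whole surfactant into the water. Underestimating the contrast by 13% inflates the area by a third.
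- Your estimated area may be low. Maltoside occupies roughly 50 Å², but hexanol's partitioning between film and oil is uncertain. Calculate how much extra interfacial hexanol would close the gap, and whether the sample contains that much.

The quickest test is to fix σ at 0, 2, 3 and 4.5 Å and refit. If chi-squared barely moves, σ is unresolved. Raising σ usually raises the fitted area, so borrowing the C12E5 value won't cure the excess. Also plot q⁴exp(q²σ²)(I − B) against q. A shoulder or rise that survives plausible changes in B and σ means the model fails.

Next, calculate S/V = πφ(1−φ)P/Q from the Porod constant and measured invariant. If the excess disappears, suspect the contrast. If it stays, compare both sets with S/V ≈ 14φ(1−φ)/d, using the spacing d, provided they're bicontinuous. Agreement points to your composition estimate, while an excess for maltoside alone suggests an inflated P.

With a plateau, report σ and S/V as apparent. Without one, withhold both and give d, the correlation length and the geometric estimate. The headgroup explanation is unproven, so to test it, fit an explicit headgroup layer, ideally with a film-contrast sample using deuterated cyclohexane.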